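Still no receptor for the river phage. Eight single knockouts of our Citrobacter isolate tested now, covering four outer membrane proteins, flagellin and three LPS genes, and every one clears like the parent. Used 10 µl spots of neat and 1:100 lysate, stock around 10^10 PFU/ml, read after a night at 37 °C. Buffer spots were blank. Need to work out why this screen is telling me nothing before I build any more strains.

My best bet is that I'm spotting too much phage. Those spots hold about 10^8 and 10^6 PFU, enough for lysis from without, inefficient infection or host range mutants to hide a real hit. I'll retest all eight beside the parent with tenfold dilutions to 10^-8 and count plaques, checking at six hours and overnight.

- If plating drops 100-fold or more, I have a candidate to confirm by adsorption and complementation.
- If plating is equal, I'll still measure adsorption. If that slows, the phage may have alternative receptors, which would justify a double knockout. Core truncations also remove any O antigen, which might uncover a protein receptor and hide a need for core sugars. If those adsorb poorly, I'd try a core side-branch deletion that keeps O antigen.
- If both match the parent, I've probably missed the receptor, assuming the deletions check out by PCR.

If nothing drops, I'll plaque-purify again to exclude a phage mixture, then select and sequence a few spontaneous resistant mutants alongside the parent before building anything.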